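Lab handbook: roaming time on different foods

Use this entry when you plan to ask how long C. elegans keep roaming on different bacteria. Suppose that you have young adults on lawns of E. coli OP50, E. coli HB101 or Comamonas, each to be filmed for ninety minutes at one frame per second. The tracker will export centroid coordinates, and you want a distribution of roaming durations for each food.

1. Flag reversals (r = 1) where successive velocities give v₁·v₂ < 0. Turning angles scatter at low speed, and this avoids them.
2. Take acceleration from (v₂−v₁)/Δt and heading from v₁+v₂, swapping sum and difference at reversals. Form x from speed, acceleration magnitude and sideways acceleration, using asinh(value/scale) with scales of 1 µm/s and 1 µm/s². Logarithms leave speed with a long left tail.
3. Fit a hidden Markov model with Student's t emissions, P ∝ pʳ(1−p)¹⁻ʳ|C|^(−1/2)(1+q)^(−3), where q = (x−μ)ᵀC⁻¹(x−μ). Here μ is the state mean, C the covariance and p the reversal probability. This step matters most. Experience at the bench is that Gaussians give states of seconds, whereas this procedure gives a minute or two.
4. Iterate with C pooled and switching probability fixed at Δt/τ, taking τ = 86,400 s. This sets a penalty on switching and does not set bout length.
5. Watch video at switches, including those from a matched Gaussian fit, since t could hide real pauses. If brief states are real, adjust τ or add states. Otherwise, measure roaming on each food from the t fit's fastest state.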